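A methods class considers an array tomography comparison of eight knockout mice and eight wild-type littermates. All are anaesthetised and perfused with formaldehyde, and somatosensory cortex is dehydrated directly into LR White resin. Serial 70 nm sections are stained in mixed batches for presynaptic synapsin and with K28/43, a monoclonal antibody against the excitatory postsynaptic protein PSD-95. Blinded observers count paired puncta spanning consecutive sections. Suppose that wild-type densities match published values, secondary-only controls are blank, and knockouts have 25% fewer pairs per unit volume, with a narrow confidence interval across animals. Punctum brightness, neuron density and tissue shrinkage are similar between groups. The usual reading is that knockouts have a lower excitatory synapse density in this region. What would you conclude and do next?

What could remove a quarter of the counted pairs while leaving the synapses in place? I'd start with the antibody. I know K28/43 to be a mouse monoclonal, so its secondary can also recognise the animal's own immunoglobulin, and uneven perfusion could produce uneven background. But the secondary-only controls are blank, and a counted object also needs adjacent synapsin. That explanation fails.

Formaldehyde can mask epitopes, while dehydration and resin embedding extract lipid and shrink tissue. To create this result, they would have to affect the genotypes differently. Similar brightness argues against weaker labelling, similar shrinkage protects the volume denominator, and the expected wild-type density suggests that detection works. Thin sections also largely remove antibody penetration as a variable. Anaesthesia and perfusion can disturb synaptic proteins, but both groups received them, and nothing points to a selective response.

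The counting rule deserves a thought, because requiring consecutive sections favours larger synapses. If knockout synapses were smaller or held less PSD-95, some would drop out. However, a general shift large enough to lose 25% should usually dim the surviving puncta too, and they are not dimmer. Mixed batches and blinding deal with staining and observer drift, while similar neuron density argues against cell loss.

That leaves a distinct subset of synapses losing one marker completely while all the others stay normal. It is biologically possible, since some immature excitatory synapses carry little PSD-95. But we have been told nothing about this knockout that predicts it, and it is the ordinary limit of identifying a structure by its proteins. I wouldn't commission electron microscopy on that basis alone.

With eight animals per group and a narrow interval calculated across animals, I am fairly confident that the usual reading is right. The class should report about 25% lower excitatory synapse density in this region, measured as paired synapsin and PSD-95 puncta. No further control is needed before moving on to ask whether fewer synapses form or more are eliminated.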